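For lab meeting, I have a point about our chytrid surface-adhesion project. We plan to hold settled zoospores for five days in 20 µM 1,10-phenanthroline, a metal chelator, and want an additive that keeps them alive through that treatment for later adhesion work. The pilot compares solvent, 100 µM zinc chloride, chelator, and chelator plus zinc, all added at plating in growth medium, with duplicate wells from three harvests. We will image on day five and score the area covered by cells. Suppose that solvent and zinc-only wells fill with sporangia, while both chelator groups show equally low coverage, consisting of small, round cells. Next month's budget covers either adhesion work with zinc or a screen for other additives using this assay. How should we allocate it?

The tempting reading is that zinc failed to protect the cells, so the money should go to a screen. The goal, however, is survival, while covered area after five days in growth medium mostly reports growth and reproduction. A zoospore that settled and died could leave a small, round body. So could one that encysted and remained alive but arrested. Equal coverage is therefore compatible with both chelator groups being dead, both being alive, or only the zinc group being alive.

Zinc toxicity alone is an unlikely explanation, since the zinc-only wells fill with sporangia. Poor harvests are excluded by the solvent wells. Too little zinc also seems unlikely at a fivefold molar excess, although the chelator could still withhold another metal needed for growth, or its zinc complex could be inhibitory. Neither possibility establishes death. Replication across three harvests makes the low coverage credible without revealing what it means.

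The same ambiguity would undermine the screen. An additive that kept every cell alive without allowing growth would be scored as a failure, despite being just what the project needs. The hits would tend to be compounds that restore growth, possibly by cancelling the chelation altogether. Starting adhesion work with zinc is equally unsupported, because dead cells can remain attached.

The existing wells can separate these outcomes for little more than the cost of medium. After day-five imaging, both chelator groups should be washed gently into fresh growth medium, and the same fields followed for several days. The useful score is the fraction of originally imaged cells that enlarge into sporangia and release zoospores. Recovery would demonstrate survival, while failure would show that the cells are not readily usable afterwards.

The budget should stay uncommitted until that washout is read. It is quite certain that coverage cannot decide the matter, and whether zinc protects remains open. Good recovery that depends on zinc justifies adhesion work with zinc. Good recovery in both groups justifies adhesion work with no additive. Poor recovery in both justifies the screen, scored by recovery after washout.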